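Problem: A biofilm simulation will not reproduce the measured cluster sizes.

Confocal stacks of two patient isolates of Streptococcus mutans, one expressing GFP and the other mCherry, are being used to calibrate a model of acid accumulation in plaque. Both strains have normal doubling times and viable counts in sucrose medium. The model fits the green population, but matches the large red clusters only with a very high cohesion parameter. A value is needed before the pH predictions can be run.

Action: Check the labels before fitting cohesion. An mCherry construct may aggregate one isolate while leaving another unchanged, and normal counts say little about shape. Put each reporter into each isolate. Image the four strains individually against their unlabeled parents, using a shared counterstain in a separate channel. Exclude any whose coverage, cluster size or thickness consistently shifts beyond replicate scatter, then recalibrate on a mixture of passing strains. How often labels do this is unknown, so let the parent's appearance decide whether those clusters belong in your model.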